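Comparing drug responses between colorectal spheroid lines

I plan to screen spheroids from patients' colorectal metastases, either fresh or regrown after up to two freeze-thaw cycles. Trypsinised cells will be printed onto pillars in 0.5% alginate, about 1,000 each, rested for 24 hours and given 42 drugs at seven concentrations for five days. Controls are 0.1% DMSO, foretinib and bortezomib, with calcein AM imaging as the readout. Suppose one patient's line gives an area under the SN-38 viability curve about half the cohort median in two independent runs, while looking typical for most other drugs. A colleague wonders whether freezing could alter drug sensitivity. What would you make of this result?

I would conclude that this line is reproducibly and fairly selectively sensitive to SN-38, the active metabolite of irinotecan, compared with the rest of your cohort. Freezing is an unlikely explanation.

Halving the area under a seven-point viability curve is a large effect. It generally takes a substantial shift in potency, much deeper killing over several concentrations, or both. Seeing it in two independent runs makes a printing or dosing error unlikely, and the typical responses to most other drugs argue against cells that are simply in poor condition.

Your colleague is right that freezing kills some cells and stresses the survivors. To produce this result, though, it would have to leave a large, lasting change in the response to one drug while sparing most of the others. The membrane damage and metabolic stress of thawing mostly resolve within days, and your frozen spheroids are regrown before being dissociated and screened. Any lingering fragility should also show up across many cytotoxic drugs and as weak calcein staining in the DMSO controls.

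Regrowth would not restore a lost subpopulation, but survival through freezing depends mainly on ice formation, osmotic stress and cryoprotectant penetration. SN-38 sensitivity depends on topoisomerase I trapping during replication, DNA repair and drug efflux. There is little reason for one or two ordinary freezes to sort cells strongly by those traits, and chance loss of a major clone would require recovery from very few survivors. For the same reasons, including frozen lines is unlikely to have moved the cohort median much.

You can keep the fresh and regrown lines in the same comparison and report this one as an SN-38-sensitive line in vitro, showing both runs against the cohort curves. The result makes irinotecan a reasonable candidate for this tumour, although the screen alone does not establish how the patient would respond.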